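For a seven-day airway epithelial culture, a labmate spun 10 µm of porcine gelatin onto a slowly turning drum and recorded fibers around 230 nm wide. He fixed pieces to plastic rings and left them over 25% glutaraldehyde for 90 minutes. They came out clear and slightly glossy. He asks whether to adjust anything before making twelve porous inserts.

Most people would first weaken the glutaraldehyde, but then expect the membrane to last a day at best. The gloss suggests that humidity fused his fibers. He should keep the exposure and respin the gelatin over about 175 µm of polyvinylpyrrolidone (PVP) fibers, crosslinking both together in the hood. The backing slumps into a film, apparently capturing water, while the gelatin stays unthickened. He can then clamp the dry stack, immerse it to remove PVP, quench with glycine, and wash. Because evidence is sparse, he should compare backed and bare pieces by electron microscopy.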